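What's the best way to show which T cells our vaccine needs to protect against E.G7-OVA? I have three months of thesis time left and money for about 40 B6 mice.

Deplete with antibodies after vaccination, so priming stays intact. Use five groups of seven: unvaccinated, and vaccinated with isotype, anti-CD8 (2.43), anti-CD4 (GK1.5) or both. Use the other five mice to check tumor take first.

Give 200 µg intraperitoneally three days and one day before challenge, then weekly. Confirm depletion in blood with noncompeting antibodies (anti-CD8β and RM4-4). Inject about 5 × 10⁵ cells subcutaneously, keeping cultures in G418 beforehand to retain OVA, and measure blind. Allow eight to nine weeks including vaccination.

Before starting, stain your E.G7 with both depleting clones. This T lymphoma is usually negative, but a bound antibody could kill it and hide lost protection.

I'd expect CD8 dependence, since E.G7 lacks MHC II. If CD4 help during priming matters more to your thesis, replace the double depletion with GK1.5 starting before vaccination. Knockouts or adoptive transfer would stretch your budget, so use them only if your line stains positive.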